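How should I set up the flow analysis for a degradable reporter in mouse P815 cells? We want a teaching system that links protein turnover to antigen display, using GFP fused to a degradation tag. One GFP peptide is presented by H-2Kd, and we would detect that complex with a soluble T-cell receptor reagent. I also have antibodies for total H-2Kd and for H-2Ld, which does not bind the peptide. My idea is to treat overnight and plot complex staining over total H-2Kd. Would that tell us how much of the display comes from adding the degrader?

Plot the complex without dividing it, and make total H-2Kd a second result. Destroying a single antigen can raise the surface total of the very allotype that presents it. This happens with H-2Kb in BMC-2 macrophages expressing a model antigen. It isn't established for your cells or reporter, but it is cheap to allow for. Your ratio would shrink the induction by whatever factor H-2Kd rose, and if both readings rose equally you would see no response at all. For the same reason, don't make unchanged H-2Kd a condition for believing the result.

Here is how to run it.

1. Prepare P815 cells with tagged GFP, with untagged GFP and with no GFP.

2. Treat all three with degrader or matched vehicle. For dTAG-7, a workable comparison is 1 µM against 0.1% DMSO.

3. Use treatments from 30 minutes to 30 hours, including 2 hours. The complex peaks at about two hours in the macrophages and then drifts back to baseline, so overnight treatment alone could miss much of yours.

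4. Stain separate aliquots for the complex, H-2Kd and H-2Ld, and record GFP to follow antigen abundance.

5. Subtract the complex-stain fluorescence of GFP-free cells from your complex readings. Then calculate 100 × (1 − untreated/treated). Corrected values of 100 and 400, for example, would mean that 75% of the treated signal depends on the degrader.

6. Graph total H-2Kd against time beside it. You can use it as a reference at any time point where you have shown that it stays flat.

7. Read the controls, in which untagged GFP should change in neither abundance nor presentation. If totals rise in GFP-free cells, look for a broader drug effect. If both allotypes rise only in expressing cells, consider additional reporter peptides or consequences of losing the protein. If the controls are flat and the complex goes up, report a specific response, whether or not H-2Kd rises with it.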